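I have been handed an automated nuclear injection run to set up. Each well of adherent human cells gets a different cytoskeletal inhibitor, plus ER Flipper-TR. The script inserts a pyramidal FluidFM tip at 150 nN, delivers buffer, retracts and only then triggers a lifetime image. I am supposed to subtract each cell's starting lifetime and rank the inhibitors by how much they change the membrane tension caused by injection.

A quick ranking would credit injection with stress that probably comes partly from pulling out. Retracting a pyramid can push envelope and ER lifetimes above their indented levels even without buffer, and pyramids can make an active inhibitor look inert.

I will switch to sharpened cylinders, which load more locally and avoid that jump. I also need frames during contact, so I can calculate first retracted minus last inserted lifetime. Since the evidence is slim, I will pilot both shapes at similar stiffness, against untouched cells and cells held indented equally long.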